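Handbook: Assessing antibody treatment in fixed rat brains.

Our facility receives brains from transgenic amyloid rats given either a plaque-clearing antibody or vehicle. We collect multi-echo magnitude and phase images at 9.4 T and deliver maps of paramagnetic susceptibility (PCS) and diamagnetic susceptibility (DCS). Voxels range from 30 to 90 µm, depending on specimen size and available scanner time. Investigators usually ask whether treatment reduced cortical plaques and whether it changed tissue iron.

Compare treatment arms only at one resolution. In fixed cortex from amyloid mice, enlarging voxels from 30 to 90 µm makes DECOMPOSE-QSM return more PCS and less |DCS|, although simple cancellation would predict less of both. A coarsely scanned arm could thus appear to have cleared amyloid and gained iron. Support comes from limited mouse data, so establish the behavior in rats as follows.

1. Scan reference specimens near 30 µm, denoise the complex data and keep echoes from about 3 to 15 ms. Noisy late echoes degrade the fit.

2. Crop k-space to 45, 60 and 90 µm, leaving the field of view alone. The tissue is then identical across resolutions.

3. Run unwrapping, background removal, per-echo inversion and decomposition afresh for every copy, with kernels fixed in physical units. This step is essential, because binning finished maps skips the reconstruction errors you need to measure.

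4. Confirm that PCS plus signed DCS approximates echo-averaged susceptibility. Disagreement flags a problem, although agreement cannot prove that the split is right.

5. Outline matching cortex and remove vessels and artifacts, which distort means. Graph net susceptibility, |DCS|, PCS and |DCS|/(|DCS|+PCS) against voxel size. These graphs supply the size of the bias, for which no general correction exists.

6. Segment plaques on DCS, which tends to follow manual labels better than net susceptibility does. Divide plaque volume by region volume to obtain loading. Using mice as a rough guide, be prepared to lose over half the loading at 90 µm.

7. Tabulate plaque means apart from regional means, because coarse scans select larger deposits.

8. Check detections against hand labels and against amyloid and ferritin stains. Neither component is chemically specific, and even 30 µm images miss small plaques and merge neighbors.

9. Test the treatment effect with every brain reconstructed at the same voxel size, so that resolution cannot pass for a drug response.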